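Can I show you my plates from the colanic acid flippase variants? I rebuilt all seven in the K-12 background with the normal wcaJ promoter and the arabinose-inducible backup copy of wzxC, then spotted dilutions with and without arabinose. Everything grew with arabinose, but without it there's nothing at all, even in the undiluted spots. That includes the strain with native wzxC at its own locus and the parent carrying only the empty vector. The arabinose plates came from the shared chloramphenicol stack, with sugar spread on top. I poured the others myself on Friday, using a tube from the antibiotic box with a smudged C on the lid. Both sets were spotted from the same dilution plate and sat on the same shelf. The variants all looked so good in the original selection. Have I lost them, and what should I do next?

Your variants are very probably fine, and Friday's plates are the likely problem. The native wzxC strain needs no arabinose, yet it died too. That smudged C may be carbenicillin, or chloramphenicol at the wrong strength.

- Set the tube aside, and freeze stocks from the arabinose plates.
- Respot on the shared chloramphenicol stack, with and without arabinose. Also spread arabinose on a Friday plate, where no growth would confirm a bad batch.
- For the proper comparison, split one batch of agar made with fresh chloramphenicol (about 25 µg/ml), adding 0.2% arabinose to half and 0.2% glucose to the rest to repress the backup.

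If the native wzxC control recovers but the variants don't, they may be too weak for native wcaJ expression, so retest them beside the original selection strain. For any that pass, remove the backup to exclude leaky expression, and confirm that they still make colanic acid.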